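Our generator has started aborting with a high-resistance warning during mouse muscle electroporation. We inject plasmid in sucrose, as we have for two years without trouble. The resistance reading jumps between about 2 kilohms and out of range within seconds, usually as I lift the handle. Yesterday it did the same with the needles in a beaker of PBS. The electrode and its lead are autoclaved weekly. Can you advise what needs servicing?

The electrode lead most likely has a broken conductor or solder joint, probably where it enters the handle. A reading that jumps with movement means an intermittent connection, and the same fault in PBS rules out the sucrose and the mouse. Repeated autoclaving and flexing can break a wire under intact insulation.

You can usually locate the fault in five minutes with a multimeter. Switch off, unplug the lead from the generator, and clip the meter between each needle and its plug pin. Each side should read a steady few ohms or less as you flex the cable along its length. In order of likelihood, these are the things to look for:

- If bending the cable makes the reading jump, replace the lead, or the whole assembly if it is molded together. A splice is unlikely to stay safely insulated through autoclaving.
- If gently pressing a needle makes it jump, the joint inside the handle has failed, and the electrode needs replacing.
- If moving a connector triggers it, clean the contacts with isopropanol and dry them, replacing any that are loose or corroded.

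Confirm with a spare electrode and lead in PBS, keeping the needles at a fixed depth while you move the cable. You can also connect a suitably rated dummy load of about 1 kilohm and run the resistance check. The generator only needs servicing if it misreads with known good parts, in which case I'd suspect its output socket. Leave internal repairs to the manufacturer, since the capacitors can hold a charge.

Hold off on animals until the reading is stable, and flag recent mice with aborted runs, as they may have received only some of their pulses.

For the replacement, check which parts are rated for autoclaving. If the needles detach, sterilize them separately and wipe the lead with a compatible disinfectant. Coil it loosely instead of wrapping it around the handle, and order a spare.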